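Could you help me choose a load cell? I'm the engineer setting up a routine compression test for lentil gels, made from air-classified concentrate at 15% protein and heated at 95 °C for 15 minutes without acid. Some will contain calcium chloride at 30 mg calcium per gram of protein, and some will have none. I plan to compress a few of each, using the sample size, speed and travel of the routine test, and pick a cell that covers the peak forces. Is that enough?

Yes, that will do. Calcium lowers the hardness of these gels with no clear change in their small-strain modulus, which causes mistakes when someone reads a compression result as stiffness. You only need the peak force in this same test, and hardness gives you that directly, so rheometry would add nothing to the choice.

Compress replicates of both recipes, expecting the plain gels to give the higher loads. Choose a cell that takes the largest peak with your usual overload margin and still resolves the smallest.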